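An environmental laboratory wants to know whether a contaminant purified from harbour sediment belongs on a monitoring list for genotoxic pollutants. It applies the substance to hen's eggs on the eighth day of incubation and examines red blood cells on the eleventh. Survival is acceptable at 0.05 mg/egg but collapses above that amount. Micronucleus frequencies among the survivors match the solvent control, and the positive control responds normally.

Such data arise because only living embryos can be scored, so lethality fixes the highest dose observed. A flat response can mean either that the substance does not damage chromosomes or that it kills before the damage becomes measurable. The familiar pollutant benzo[a]pyrene does the latter on day 8.

Whenever strong toxicity below 1 mg/egg accompanies unchanged counts, the analyst should therefore withhold judgement and move the single application to day 9. Tolerance can then be about two- to tenfold greater.

The benefit lies in the higher dose, so the limit must be established afresh. For this contaminant, range-finding should extend past 0.5 mg/egg, solubility allowing. At least three doses, reaching the highest that preserves 40% viability, are then tested with solvent and positive controls. Sampling remains on day 11. Dosing on three successive days is no substitute, as it is not known to improve detection.

The greater tolerance is unexplained and documented for only a few substances. Day 8 consequently remains the starting point for unknowns.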